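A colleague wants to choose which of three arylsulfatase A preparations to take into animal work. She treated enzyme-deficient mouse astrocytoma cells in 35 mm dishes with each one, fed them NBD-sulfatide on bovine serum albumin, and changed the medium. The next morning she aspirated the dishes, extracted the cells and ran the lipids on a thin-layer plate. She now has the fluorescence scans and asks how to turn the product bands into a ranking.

These scans cannot support a reliable ranking. The fluorescent products largely leave the cells, so most of the evidence was aspirated. Albumin also delivers sulfatide poorly. The cationic transfection reagent FuGENE HD gives three to four times the uptake, probably by complexing the anionic lipid as it does DNA. Other transfection reagents may not do as well.

She should repeat the assay on subconfluent cells, including untreated deficient and wild-type controls.

1. For each dish, dissolve 5 nmol of dried NBD-sulfatide in 1.5 µL methanol.
2. Mix with 1.5 µL FuGENE HD and add to the culture in medium without phenol red.
3. Incubate for 6 hours at 37 °C, wash, and chase for 18 hours in fresh medium.
4. Save that medium, because the ranking depends on it.
5. Apply it to a conditioned C18 column, wash with 4 mM hydrochloric acid, elute with chloroform/methanol (1:1), and dry.
6. Redissolve the lipids and develop the plate in chloroform/methanol/acetic acid (190:9:1), beside NBD-labeled sulfatide, galactosylceramide and fatty acid standards.
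7. Scan at about 473 nm excitation and 537 nm emission.

She can then rank the preparations by product released above the untreated control, which should release almost none. She should check for galactosylceramide, since free fatty acid can arise without arylsulfatase A. Microscopy should confirm that label reaches perinuclear vesicles, because cell extracts include surface-bound lipid. Some label can reach the Golgi within about four hours, so it cannot all be counted as lysosomal.

The evidence for the uptake gain is limited to one cell line, and the best complexing time, serum content and reagent ratio are unsettled. A small pilot beside albumin, comparing viability and cell-associated NBD-sulfatide per milligram of protein, should come first.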